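# Measuring acid lipase activity in liver lacking lysosomal acid lipase

**Why can a knockout look normal?**

With phosphatidylcholine (PC) as the only emulsifier, lysosome-enriched liver fractions from mice completely lacking lysosomal acid lipase (LAL) hydrolyse triglyceride and retinyl ester at almost wild-type rates. Negatively charged phospholipids reveal the deficiency because they favour LAL over a separate, unidentified acid lipase activity.

PC alone does not isolate that other activity: expect the LAL inhibitor Lalistat 2 to still remove about three quarters of wild-type triglyceride hydrolysis. Weak LAL activity may partly explain the matching totals, but this has not been shown. Extra non-LAL lipase in knockout fractions may instead offset the loss, in which case knockouts would overestimate its contribution to normal liver.

**How should I set up the assay?**

To reveal LAL deficiency, include phosphatidylinositol (PI), with or without bis(monoacylglycero)phosphate (BMP).

- For triglyceride, use 300 µM triolein with 10 µCi/ml tritiated triolein, 45 µM PC/PI (3:1 molar) and optionally 17 µM BMP.
- For retinyl ester, use 300 µM retinyl palmitate, 300 µM PC, 100 µM PI and optionally 150 µM BMP.

For PC alone, use 45 µM with triglyceride or 300 µM with retinyl ester.

Sonicate the dried lipids in 100 mM sodium acetate, pH 4.5. Add fatty-acid-free albumin, 5% for triglyceride or 4% for retinyl ester. Incubate 100 µl with 100 µl of sample containing 50 µg protein for an hour at 37 °C. Extract the released fatty acid for scintillation counting, or retinol for fluorescence HPLC.

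Blot for lysosomal markers in both genotypes, because knockout fractions are less enriched.

**Does PC alone always hide the deficiency?**

No. Hepatocyte-specific knockouts on chow show about 40% less triglyceride hydrolysis with PC alone, although they match wild type on a high-fat diet with excess vitamin A. The masking is known in liver fractions from female mice. Whether it extends to cholesteryl esters, unfractionated lysates or other tissues is not established.

PC alone is a workable choice for studying the other lipases, with vehicle, Lalistat 2 and orlistat run in parallel, each inhibitor at 20 µM. Lalistat spares triglyceride hydrolysis in complete knockouts, whereas orlistat removes nearly all activity.

**How do I choose for my samples?**

Assay both genotypes on PC and PC/PI, with and without Lalistat. If PI widens the gap, use it for LAL. If neither shows a gap, verify genotype and substrate. For other lipases, include Lalistat if it substantially inhibits wild type on PC; otherwise PC suffices. Without this check, use PC/PI for LAL and PC plus Lalistat for other lipases.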